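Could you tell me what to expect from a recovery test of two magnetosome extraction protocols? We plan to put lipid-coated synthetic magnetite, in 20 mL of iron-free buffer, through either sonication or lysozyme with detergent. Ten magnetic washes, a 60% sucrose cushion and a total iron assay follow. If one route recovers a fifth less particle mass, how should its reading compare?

Expect it to read about a fifth lower, although using a total to stand for one component always calls for a look at what else is counted. Anything that accompanies the target and gives the same signal inflates the result. Silicone pollutant samplers, for instance, read high because they also absorb contaminated fat.

In bacterial extractions, the likely extra source is unlysed cells. They can survive both washes and cushion, and only about 25–45% of their iron may be magnetite. At 90% lysis, the calculated excess is roughly 25–45% if cells and particles are recovered equally, so poorer lysis can look like better yield.

Your particles, however, are synthetic and your buffer has no iron. There are no cells to carry over. Digest both products, measure total iron, and divide by the input to obtain recovery.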